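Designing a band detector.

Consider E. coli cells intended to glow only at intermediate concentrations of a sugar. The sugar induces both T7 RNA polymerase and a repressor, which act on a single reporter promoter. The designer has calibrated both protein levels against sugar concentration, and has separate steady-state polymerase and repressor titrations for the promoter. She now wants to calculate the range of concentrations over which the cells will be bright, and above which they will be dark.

Polymerase keeps rising over the very range in which the repressor is meant to hold the cells dark. Repressed T7 promoters retain a leak proportional to polymerase drive, and additional repressor does not remove it. Output can therefore peak, fall and climb again. Neither simple competition nor a constant floor represents this source of renewed brightness.

With polymerase T, repressor R and drive x = T/K_A, write

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

The unrepressed titration gives background β, maximum α, the core constant K_A and the exponent m, which should be fitted freely. The repressor titration gives K_R and n from its transition, and δ = (floor − β)/x from its plateau, provided R was still increasing there.

Now insert the calibrated T and R for each sugar concentration and find every crossing of the brightness threshold. If β + δx exceeds that threshold at high sugar, weaken the core or reduce polymerase expression, then check that the peak remains bright enough. Evidence for scaling with polymerase is limited, so measure the floor at a second polymerase level.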